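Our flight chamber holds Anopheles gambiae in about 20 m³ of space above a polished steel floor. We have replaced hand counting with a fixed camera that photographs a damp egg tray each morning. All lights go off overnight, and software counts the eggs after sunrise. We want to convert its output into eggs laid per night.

The usual approach equates tray count with production, but in darkness these females often lay on shiny floors, probably mistaking them for water. With T eggs on the tray and F on the floor, production is T + F. The camera therefore records only the fraction T/(T + F), however accurately it counts.

To shrink F, put the tray beside the resting shelter and aim a faint lamp at it all night. This remedy rests on limited practical experience, so estimate F from precleaned floor patches on lit and unlit nights.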